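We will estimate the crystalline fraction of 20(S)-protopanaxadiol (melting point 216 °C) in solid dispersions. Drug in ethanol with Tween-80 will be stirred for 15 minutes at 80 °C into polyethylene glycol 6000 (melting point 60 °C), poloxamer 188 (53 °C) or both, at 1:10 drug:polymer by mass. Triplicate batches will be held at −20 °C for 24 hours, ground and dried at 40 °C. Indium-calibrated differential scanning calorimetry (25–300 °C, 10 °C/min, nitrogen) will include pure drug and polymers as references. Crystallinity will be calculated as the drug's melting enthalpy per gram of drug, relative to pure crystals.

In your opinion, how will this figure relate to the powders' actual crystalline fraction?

Your calculation assumes that crystals present in the powder survive until the instrument reaches their melting point, so it helps to follow the drug all the way there. It starts dissolved in ethanol and enters molten polymer at 80 °C. As ethanol evaporates and the carrier solidifies, it can remain molecularly dispersed, separate as an amorphous phase or crystallise. Grinding and drying at 40 °C may allow further crystallisation. Material left on the vessel, residual ethanol and the mass of Tween affect the drug content used in your denominator, but these are modest errors that an assay of the powder would correct.

The large loss occurs in the DSC pan. At 53 to 60 °C the carrier melts, leaving any drug crystals in ten times their mass of liquid polymer, plus surfactant. Reaching 216 °C takes about another 16 minutes, with solubility rising throughout. The melt need only dissolve about 9% drug by weight to consume every crystal, which is very plausible for fine particles in a hot polyether well below the drug's melting point. Their heat of dissolution is spread over a wide temperature range and largely disappears into the baseline. Your pure drug reference has no solvent around it and gives its full melting peak, so it cannot correct for this.

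I expect the figure to underestimate crystallinity severely, probably reading zero or nearly zero for all three carriers even if much of the drug is crystalline. A missing peak would therefore not show that the powder is amorphous. You can check by scanning a physical mixture of crystalline drug and carrier at the same composition, whose drug peak should also shrink or vanish. For the actual fraction, use room-temperature powder X-ray diffraction on drug reflections clear of the polymer peaks, calibrated with known amounts of crystals in blank carrier.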